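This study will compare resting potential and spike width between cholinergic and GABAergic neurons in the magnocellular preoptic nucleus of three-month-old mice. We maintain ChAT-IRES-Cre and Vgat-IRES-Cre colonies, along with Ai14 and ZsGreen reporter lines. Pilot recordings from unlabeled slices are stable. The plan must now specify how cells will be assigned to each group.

Ordinarily we would breed both drivers to reporters, but crosses permanently record developmental Cre activity, and the Vgat cross can mark most cholinergic neurons here. Adult Vgat mice will therefore receive about 30 nl of Cre-dependent fluorophore AAV four weeks before patching, with identity checked by Vgat in situ hybridization.

Cholinergic cells will come from the ChAT cross, which usually matches viral specificity. Because labs and animals differ, we will require ChAT staining in at least 95% of its labeled cells within the nucleus and exclude mice with obvious off-target expression.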